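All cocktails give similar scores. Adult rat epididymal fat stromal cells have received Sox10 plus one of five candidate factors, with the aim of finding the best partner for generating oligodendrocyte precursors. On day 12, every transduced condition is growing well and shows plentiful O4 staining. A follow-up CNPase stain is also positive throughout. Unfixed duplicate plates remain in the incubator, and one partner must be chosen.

The likely cause is the shared Sox10, which induces O4 and growth without completing conversion. CNPase cannot break the tie because, like O1, MBP and MOG, it is detectable before transduction.

Grow the duplicates to at least four weeks, since conversion first shows at three to four. Stain for myelin-associated glycoprotein (MAG), which starting cells lack and converting cells acquire early. Using vector-only wells to define background, count MAG-positive cells with small bodies and branching processes per hundred intact nuclei. Choose the partner that most exceeds a Sox10-only control.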